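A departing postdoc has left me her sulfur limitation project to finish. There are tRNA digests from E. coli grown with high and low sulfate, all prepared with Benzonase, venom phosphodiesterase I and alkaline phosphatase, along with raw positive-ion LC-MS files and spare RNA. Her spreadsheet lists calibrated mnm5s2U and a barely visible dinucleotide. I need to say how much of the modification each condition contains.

Her spreadsheet needs another column. Breaking down the dinucleotide with this cocktail apparently also produces something 154 Da heavier than mnm5s2U, so that reassuringly small peak could coexist with a real undercount. Spiking in nucleoside would not tell me, as the loss happens during release from RNA.

I will pull out m/z 458.1 across the full gradient, starting at ±0.2 and tightening once I see the actual mass. It goes beside 304.096 for the nucleoside and 610.121 for the dinucleotide. To believe it, I need the right isotopes, modified-base fragments and nothing in an enzymes-only injection.

My total is then each area over its own response factor, summed. Using her one curve for everything would be merely semiquantitative. With the spare RNA I can change enzyme amount and time to see whether that total moves, ideally alongside a known amount of modified oligonucleotide.

Nobody has established this product's structure or yield, so I will not guess a factor. If the extras prove negligible, her numbers stand. Otherwise, without calibration or another validated digest, they become lower bounds.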